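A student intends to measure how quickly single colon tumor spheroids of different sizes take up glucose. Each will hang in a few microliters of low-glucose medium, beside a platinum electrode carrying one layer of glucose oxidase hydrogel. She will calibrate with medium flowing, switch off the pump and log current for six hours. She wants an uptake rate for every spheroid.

**1. Why can't she simply convert current with her calibration slope, and what should she check?**

In a small, still drop, hydrogen peroxide from the enzyme can accumulate and add current for hours. Evaporation pushes the reading higher still, so glucose is overestimated and uptake underestimated. Every run needs spheroid-free drops of matching volume, glucose and duration, plus a hydrogel-coated electrode without enzyme in each drop. If that electrode's signal stays small and the empty drops read correctly after evaporation correction, the slope is enough.

**2. What should she try if the enzyme-free current is large?**

She should treat peroxide as a second species. Flow calibrations before and after the run give the slope S and reveal lost sensitivity. She fits the volume to V(t) = V0 − E·t, converts background-subtracted current to y = I·V(t)/V0, and fits

y = a·exp(−kP·t) + c·exp(−k·t).

This assumes good mixing, a linear sensor and first-order uptake. She tentatively assigns the faster rate to glucose depletion, k, and the slower to peroxide clearance, kP. The decay in a drop given only peroxide may help tell them apart. Fits with complex exponents cannot separate the two and must be set aside.

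If the coating collects half its peroxide, the sensor's own consumption constant is kE ≈ S/(F·V0), with F being Faraday's constant. Starting from concentration C0, glucose is C(t) = C0·exp(−k·t)·V0/V(t), and uptake is (k − kE)·C(t)·V(t).

**3. Current falls faster with bigger spheroids. Is that enough to validate her rates?**

No. The steeper fall probably reflects greater consumption, but diffusion delays or peroxide removal by cells might also enter the fitted rates. She should harvest parallel spheroid drops at a few times and assay their glucose independently, reporting the modeled uptake where the two agree and the assay result where they differ.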